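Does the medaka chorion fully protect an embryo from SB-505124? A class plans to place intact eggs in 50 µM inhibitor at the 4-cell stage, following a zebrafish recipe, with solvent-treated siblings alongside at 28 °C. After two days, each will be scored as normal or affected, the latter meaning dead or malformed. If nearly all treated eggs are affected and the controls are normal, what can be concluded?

The recipe's timing comes from another species, and such transfers can replace a specific defect with outright destruction, since animals differ in when they tolerate a drug. Medaka dosed before the blastula stage are indeed reported to disintegrate, by an unknown mechanism. Anyone seeking somite loss, severe neural defects and cyclopia should give them 7.5 µM as blastulae.

For that difference to mislead, however, the question must depend on the kind of harm. This one does not. A disintegrated embryo and a cyclopic one both count as affected, and either shows a failure of protection when solvent controls are healthy. The class can keep its 4-cell start and, given that result, conclude that the chorion does not fully protect against this exposure.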